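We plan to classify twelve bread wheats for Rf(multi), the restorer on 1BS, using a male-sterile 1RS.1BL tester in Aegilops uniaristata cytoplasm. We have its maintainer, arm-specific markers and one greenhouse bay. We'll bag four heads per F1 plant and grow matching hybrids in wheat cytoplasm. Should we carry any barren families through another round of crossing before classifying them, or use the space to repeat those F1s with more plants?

Consider what each option lets you vary. You want to classify one gene, but an F1 shows it in just one combination of parental genomes. A working gene can go unseen in a particular hybrid, and more copies of that hybrid may only measure the same failure more precisely.

Here, that would put a restoring wheat on your nonrestorer list. Fertile hybrids in wheat cytoplasm would implicate the alien cytoplasm without locating the fault on 1BS.

In Aegilops kotschyi cytoplasm, a nearly sterile F1 doesn't establish that Rf(multi) is weak or absent. The same single copy can give the usual 2 or so seeds per spikelet after one backcross. The cause is unknown and the evidence limited, so in your cytoplasm this is only a suspicion, but I would spend the space on checking it.

Pollinate each barren F1 with the 1RS.1BL maintainer, and use your markers to keep the 1B + 1RS.1BL offspring, whose intact 1BS must be the candidate's. Score their bagged heads beside a known single-dose restorer in your cytoplasm, the sterile tester and the wheat-cytoplasm controls. Seed set matching the single-dose control would indicate a functional allele. If they stay barren, confirm that with further backcrosses and a second tester before classifying the parent.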